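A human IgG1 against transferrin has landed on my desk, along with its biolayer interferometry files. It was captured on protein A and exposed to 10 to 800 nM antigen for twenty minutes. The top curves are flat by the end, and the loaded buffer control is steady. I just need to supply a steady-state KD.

That steady control only tells me that free antibody stays put. Transferrin binding might speed its departure from protein A, making gain and loss resemble equilibrium. I will run equally loaded sensors for up to two hours in 800 nM transferrin, unrelated protein, and buffer, plus transferrin against an unrelated antibody. If only the matching pair's raw trace falls faster than the buffer control, subtraction is missing the loss, and I will measure on covalently coupled amine-reactive sensors. I will trust the existing plateaus only if covalent shapes and constants agree.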